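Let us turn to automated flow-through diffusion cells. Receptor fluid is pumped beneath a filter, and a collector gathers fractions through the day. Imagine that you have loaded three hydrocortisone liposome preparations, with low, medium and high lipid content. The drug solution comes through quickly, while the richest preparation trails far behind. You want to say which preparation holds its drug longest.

That gap could be the filter's doing. Vesicles may cling to it, and pumping fresh fluid underneath does not prevent that. Even filters that agree on dissolved drug can disagree about your slowest preparation. So run every preparation, above all the richest, on different filter materials with matching pores. Compare rates and lags, then extract each filter and measure the drug left in it. If the rate ratio between filters changes with composition, a filter is interfering. Reject one that is slower, starts later and retains more, however impressive its separation from the solution.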